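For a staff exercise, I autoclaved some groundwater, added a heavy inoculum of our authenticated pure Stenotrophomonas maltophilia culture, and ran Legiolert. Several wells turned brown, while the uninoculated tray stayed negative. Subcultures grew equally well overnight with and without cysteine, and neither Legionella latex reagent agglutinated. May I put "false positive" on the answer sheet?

Yes, record it as a false positive. Those two tests can mislead when an environmental sample yields typical Legionella colonies that are latex-negative and grow slowly and sparsely without cysteine. Such an isolate stays presumptive L. pneumophila until mip qPCR or MALDI-MS settles it.

Your water, however, was sterilized and then given one known organism, so there is no unidentified environmental strain to overlook. The negative blank and vigorous overnight growth agree with that. Name S. maltophilia as the cause and use the sheet without further testing.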